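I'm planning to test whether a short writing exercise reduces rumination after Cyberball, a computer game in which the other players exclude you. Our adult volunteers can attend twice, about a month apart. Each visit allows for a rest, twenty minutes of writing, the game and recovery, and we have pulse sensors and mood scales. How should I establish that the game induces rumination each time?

You are relying on an effect surviving into a second exposure. Responses often wane when a challenge continues or recurs, so early success overpredicts what follows. Yeast treated with fluconazole and cyclosporin A, for example, die off for a day but regrow by the third, for unknown reasons.

Your first game corresponds to that encouraging first day. If the second induces little, your exercise will have nothing to prevent and may look useless. This is only a suspicion for Cyberball. However, on repeating the Trier Social Stress Test, a mock interview, reliable rumination increases over early rest can nearly vanish while pulse and negative mood still rise. Scores can also fall before the stressor, disguising a real response.

Pilot both visits, measuring rumination itself. Rate it after matched rests at the start and end, and immediately before the game. Check each visit against both earlier ratings before deciding that the response has failed or reversed. If neither shows a second-visit rise, use separate treatment groups who play once.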